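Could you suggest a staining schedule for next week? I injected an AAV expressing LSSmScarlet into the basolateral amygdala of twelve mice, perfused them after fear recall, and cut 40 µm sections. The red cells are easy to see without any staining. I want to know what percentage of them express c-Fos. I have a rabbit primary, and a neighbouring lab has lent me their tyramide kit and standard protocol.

Before using that protocol, find the endogenous peroxidase block and cross it out. It normally uses hydrogen peroxide, which can wipe out the LSSmScarlet fluorescence you intend to count. Dropping from 3% to 0.3% will not protect you, since 15 minutes at room temperature can be enough at either strength.

**Start without the kit.** c-Fos usually stains well without amplification. Photograph a few spare sections, then wash them in PBS three times for 5 minutes. Block for an hour in 5% normal serum with 0.3% Triton X-100 and incubate in your rabbit primary. Wash, apply a far-red anti-rabbit secondary, and wash again. Carry another photographed section through in buffer alone.

**Check the red cells next.** Return to the same fields with unchanged microscope settings. For each cell, divide its background-subtracted intensity after staining by the value before, and compare this retention with the buffer section. Recount the cells too. If the dim ones have vanished, your percentage will describe only the most heavily transduced neurons.

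**Use tyramide only if c-Fos is too faint.** Run it without the block, and include a section that gets tyramide but no HRP conjugate. Any deposit there reveals endogenous activity, which may be minor in well-perfused brain. The amplification buffer also carries peroxide, usually about 0.0015–0.003%, and its effect on this reporter has not been established. Develop briefly and repeat the before-and-after check across the whole procedure.

**If that background is unacceptable, change how you identify the cells.** You can restore the block if you detect LSSmScarlet with a validated antibody raised in something other than rabbit. You could also photograph the native signal beforehand and align it with the c-Fos images.

The exact loss in fixed brain is uncertain, so keep the main series in storage until your chosen route works on the spares.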